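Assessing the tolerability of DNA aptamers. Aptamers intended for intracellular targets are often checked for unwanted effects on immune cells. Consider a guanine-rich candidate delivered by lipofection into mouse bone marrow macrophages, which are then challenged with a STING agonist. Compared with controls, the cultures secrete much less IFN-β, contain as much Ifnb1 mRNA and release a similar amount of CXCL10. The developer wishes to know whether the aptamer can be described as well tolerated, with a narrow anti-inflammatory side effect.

Interferon protein has fallen while its message persists, which puts translation in question. CXCL10 offers no reassurance, because it can escape the global shutdown that transfected G-rich DNA causes in human monocytic cells. Whether mouse macrophages behave likewise needs testing. Measure viability and run polysome profiles about eight hours after transfection, against a control with thymines replacing terminal guanines. Polysome loss indicates shutdown. Quantify both transcripts across the fractions by RT-qPCR, normalising to spiked foreign RNA. Ifnb1 moving lighter while Cxcl10 moves heavier indicates selective escape, and would rule out a narrow effect.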